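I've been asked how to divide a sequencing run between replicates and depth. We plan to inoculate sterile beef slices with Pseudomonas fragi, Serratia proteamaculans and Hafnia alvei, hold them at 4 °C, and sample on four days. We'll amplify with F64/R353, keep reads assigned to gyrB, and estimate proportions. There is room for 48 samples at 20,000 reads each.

Usable depth depends on what survives the filter. Any cleanup skews a profile if it takes more from some members than others, much as precipitating serum proteins probably drags bound metabolites into the waste pellet.

With these primers, that happens when Firmicutes yield the paralogue parE, often as most of their reads, and both genes then need summing. But my meat starts sterile, and all three species are Proteobacteria, which yield only gyrB. Nobody has a second product to lose.

I'll count gyrB as usual and budget no extra depth. Twelve replicate slices on each day will fill the run, with about 200 reads for a species making up 1% of the amplicons.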